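A plant geneticist naturally assumes that a PCR product of the predicted length means a gene has been replaced. Yet donor DNA can rebuild the same junction and settle elsewhere in the genome, so inheritance must be checked in the offspring.

A protein chemist may likewise count four subunits from where a complex leaves a sizing column. A compact or dissociating assembly of six can emerge there too, and only a shape-independent mass reveals it. Both trust a position that has several possible occupants.

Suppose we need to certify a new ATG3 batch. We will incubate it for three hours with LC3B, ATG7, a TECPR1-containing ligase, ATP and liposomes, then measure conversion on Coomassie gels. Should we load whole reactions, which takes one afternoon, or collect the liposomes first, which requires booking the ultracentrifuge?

Book the time, because the first route also identifies its product by position, and anything sharing that position earns false credit. The fast LC3B band corresponds to the junction or column peak. Its other occupant can be soluble AMPylated LC3B, which ATG7 makes from ATP without any ATG3. A dead batch could therefore pass. Since the two forms can coexist, we must divide them by membrane attachment before measuring.

1. Include reactions lacking ATG3 or liposomes. Omitting ATP removes both forms and cannot distinguish them.
2. Before adding detergent, spin at about 180,000 × g for 30 minutes.
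3. Bring pellet and supernatant to equal volumes, and load equal amounts of each volume.
4. Report the fast pellet band as a percentage of all LC3B in both fractions, and require it to exceed the control pellets.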